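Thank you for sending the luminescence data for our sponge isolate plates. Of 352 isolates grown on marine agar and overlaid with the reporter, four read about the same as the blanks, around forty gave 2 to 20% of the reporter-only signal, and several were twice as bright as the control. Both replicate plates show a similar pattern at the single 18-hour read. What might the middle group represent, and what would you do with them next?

The middle group is probably a mixture of competitors, modest inhibitors and, if the overlay was agar, hidden strong producers. A poorly diffusing antibiotic can kill the reporter over the colony but leave a glowing rim, which the reader counts in the well's total. Over 18 hours, heavy growers can also use up nutrients or oxygen, or shift the pH, enough to dim the reporter. Others may make a little antibiotic, or cause early inhibition from which the reporter recovers. Dark pigments can also absorb light. Matching replicates show that the effect is reproducible, but cannot separate these causes.

If the plates still glow, image them for dark centres with bright rims. I'd take the four blank-level isolates forward, and re-array the forty alongside them with a few inactive heavy growers as controls. Note growth and colour, add the reporter in fresh, buffered broth so compounds can reach the whole well, and read at 24 and 48 hours. Call hits only at or below the blank mean plus four blank standard deviations, checking that the inactive controls stay above this. Partial dimming cannot separate weak production from competition.

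In parallel, spot all 44 on marine agar and overlay them to look for zones. Prioritise those with clear halos or blank-level readings in broth, since poorly diffusing compounds may give no zone, then test their cell-free supernatants or agar extracts in broth against a medium-only control. Where there is no zone, a reporter count on selective agar will show whether growth or just light was reduced. Give borderline isolates a longer growth period before dropping them.

The bright wells most likely reflect cross-feeding, but read those isolates without reporter too, since some marine bacteria glow.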